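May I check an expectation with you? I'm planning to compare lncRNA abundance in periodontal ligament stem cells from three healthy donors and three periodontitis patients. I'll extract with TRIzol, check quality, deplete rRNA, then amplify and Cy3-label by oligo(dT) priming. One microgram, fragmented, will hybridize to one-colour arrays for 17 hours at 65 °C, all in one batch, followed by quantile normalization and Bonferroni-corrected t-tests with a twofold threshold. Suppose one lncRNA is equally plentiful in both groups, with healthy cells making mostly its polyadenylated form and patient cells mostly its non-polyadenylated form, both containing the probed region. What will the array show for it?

Let's begin with what this labelling method was built for. Oligo(dT) priming was designed for messenger RNA, and it assumes that the molecules we want to count carry a poly(A) tail. Many lncRNAs do, but here tail status is exactly what differs between our groups.

TRIzol recovers both forms, and rRNA depletion keeps both, so we still have equal amounts going into labelling. Then the primer anneals to the tailed form, which gets copied, amplified and labelled with Cy3. The untailed form is largely skipped. It contains the probed region, but that doesn't help if no fluorescent copy is made. If, for illustration, 80 percent is tailed in healthy cells and 20 percent in patient cells, we get roughly a fourfold signal difference from identical total amounts.

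Could anything restore the missing signal? An internal A-rich stretch might allow some priming, but it would need to be suitably placed and nearly as efficient as a real tail, which we can't assume. Could hybridization or normalization distort things further? With one batch, those effects should be modest beside this one. Quantile normalization aligns whole distributions, so it won't repair a single transcript's labelling loss.

We also need to separate the fold change from the significance call. With three donors per group and Bonferroni correction across tens of thousands of probes, even a fourfold difference could easily miss the cut-off.

So we should expect the array to show this lncRNA as lower in the patient cells, plausibly by more than twofold, even though its total abundance is unchanged. The signal mainly reports the polyadenylated form. To measure the total, we should label the rRNA-depleted RNA using random priming, or a method that includes random primers. We can confirm the explanation by RT-qPCR of the shared region, where random-primed cDNA should show similar levels and oligo(dT)-primed cDNA should reproduce the apparent drop.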